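A faint band seems to announce a failed cell line. Yet cells engineered to make the clock repressor CRY1 can hold less of it overall while repressing its targets more strongly, possibly because it curbs its own production and protection. Keep only the clones with extra protein, and you throw away working ones.

Maize breeders tracing a mutation that restores pollen fertility face a similar trap. Insisting that every fertile descendant carry it can eliminate the correct gene, since new mutations elsewhere also restore fertility. The biology differs, but both screens turn a usual property into a compulsory one.

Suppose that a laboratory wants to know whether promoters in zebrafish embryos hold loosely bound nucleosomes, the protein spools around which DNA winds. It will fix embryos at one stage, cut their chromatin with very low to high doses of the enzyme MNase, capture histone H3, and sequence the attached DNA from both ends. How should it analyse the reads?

The property most likely to become compulsory here is length, since a typical nucleosome shields about 147 base pairs. In flies and yeast, fragile ones are chopped smaller by even the mildest treatment. Fish may well be the same, in which case occupied promoters would be reported as vacant.

The breeder can simply loosen the rule, but admitting all lengths would leave the scarce short pieces lost among intact nucleosomes. They need their own analysis. For each dose, collect fragments under about 140 base pairs and scale their counts to that group's total. Search the mildest digest for promoter peaks, then follow those peaks through the series. If they mark fragile nucleosomes, they should dwindle as the enzyme dose rises.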